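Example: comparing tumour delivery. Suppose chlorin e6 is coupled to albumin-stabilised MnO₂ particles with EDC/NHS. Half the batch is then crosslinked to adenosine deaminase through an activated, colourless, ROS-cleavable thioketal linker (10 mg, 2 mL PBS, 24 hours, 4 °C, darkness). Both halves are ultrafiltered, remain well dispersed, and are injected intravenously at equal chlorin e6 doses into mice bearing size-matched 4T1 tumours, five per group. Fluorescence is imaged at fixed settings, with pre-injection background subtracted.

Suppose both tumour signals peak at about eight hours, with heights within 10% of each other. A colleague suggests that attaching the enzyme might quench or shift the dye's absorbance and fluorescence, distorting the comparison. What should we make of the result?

Let's write the signal as the amount of dye in the tumour, times its brightness, times the fraction of light escaping the tissue. Matched tumours and fixed settings take care of the last term, so our colleague's question is whether brightness differs between the halves.

What could change it? Chlorin e6 absorbs near 400 and 660 nm and emits in the red. Adenosine deaminase has no visible chromophore and the linker is colourless, so neither can absorb that emission or accept the energy efficiently. The dye is already anchored in an albumin environment, and both halves share one coupling reaction, so its loading and spacing start out identical. An extra protein nearby might shift the spectrum by a few nanometres, which matters little with ordinary imaging filters. Aggregation could do more, but both preparations remain dispersed, and a cold, dark incubation gives little opportunity for bleaching.

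The important quencher here is MnO₂, whose dissolution in the tumour can brighten the dye. Could the enzyme coat change that? It would have to substantially slow access of protons, peroxide and small thiols over several hours, and a porous protein layer is unlikely to do so. Both halves have the same cores and should brighten similarly.

Now we can size the concern. To conceal a twofold delivery difference, we would need a nearly reciprocal twofold brightness change, while also leaving the peak time unchanged. Nothing added here makes that likely. Spectra of the two stocks at equal dye concentration would be an easy confirmation.

We should read the result as comparable tumour delivery, peaking at about eight hours, with no sign that attaching the enzyme materially changes it. Five mice per group cannot exclude a modest difference, but the quenching suggestion gives us no good reason to doubt the comparison.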